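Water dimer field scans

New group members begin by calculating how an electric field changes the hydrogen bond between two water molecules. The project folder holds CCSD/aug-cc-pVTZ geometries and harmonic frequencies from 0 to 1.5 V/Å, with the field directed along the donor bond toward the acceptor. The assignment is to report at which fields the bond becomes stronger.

1. Check that automatic reorientation was disabled and one conformer was followed, so that all points are comparable.

2. Optimize a single water molecule at every field with its dipole aligned. The field stabilizes separate molecules too, and a zero-field reference would mislabel that as binding.

3. Compute triple- and quadruple-zeta CCSD(T) energies. To reduce basis error, extrapolate the correlation part as (64E₄ − 27E₃)/37 and add the large-basis Hartree–Fock energy.

4. Report strength as D(F) = 2E_water(F) − E_dimer(F), noting that it includes deformation and reorientation costs. This is the deciding quantity, because the contact length can plateau while binding grows, and the contact's force constant gives only the well's curvature.

5. Identify the donor O–H stretch from its displacements and plot ν(F) − ν(0) against D. Include monomer shifts, since isolated molecules also respond.

6. Read the onset from D. The red shift offers qualitative support above roughly 0.5 V/Å, but near that field it can accompany slightly weaker binding. The boundary is only coarsely known, so add points around it.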